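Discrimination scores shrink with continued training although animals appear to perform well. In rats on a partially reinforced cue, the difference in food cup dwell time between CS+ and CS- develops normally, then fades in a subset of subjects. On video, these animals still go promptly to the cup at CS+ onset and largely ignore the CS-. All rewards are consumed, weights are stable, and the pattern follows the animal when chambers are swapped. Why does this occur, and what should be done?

The likeliest explanation is that dwell time has stopped capturing what these rats know. Rats express discrimination through dwell, entries or latency, and the clearest measure can change with training. Prompt, selective approach shows that the discrimination is intact, while the consumption, weights and chamber swaps argue against satiety or a faulty box.

With extended partial reinforcement, some rats probably learn to check the cup and withdraw, returning when they hear the feeder or when reward is due. Their CS+ dwell falls, and since CS- dwell is already near the floor, the difference shrinks. The other main possibility is posture. A rat may wait with its nose just outside the beam, or bite the rim, so the sensor misses time spent at the cup. That habit would also follow the animal between chambers.

To separate them, compare video with the beam record for about 20 CS+ trials per affected rat, early and late in training, with a few unaffected rats for comparison. A rat at the cup with an unbroken beam indicates a detection problem, which calls for repositioning the sensor or scoring a cup zone on video. If the records agree, plot occupancy in one-second bins. An early peak followed by withdrawal suggests checking, best captured by latency or response probability. A second rise near delivery suggests timing, best captured by dwell in the last few seconds before reward is due. Use only pre-pellet time or unrewarded trials, because faster eating can also shrink dwell if consumption falls within the scoring window.

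In most cases, I'd leave training unchanged and report entries and latency alongside dwell. For a summary, z-score dwell, entries and reversed latency (cue duration minus latency, zero without a response) within each rat, pooling trials across cues and sessions. Take each rat's own first principal component, signed toward approach, and compare cues on that. It can also pick up session drift, so check it against the raw curves. Exclude trials where the rat was already in the cup, apply the analysis to every animal, and label it as post hoc. Don't drop these rats as nonlearners.

For the next cohort, specify these measures in advance. If sustained dwell is essential, deliver rewards at unpredictable times during the cue and end training at a criterion.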